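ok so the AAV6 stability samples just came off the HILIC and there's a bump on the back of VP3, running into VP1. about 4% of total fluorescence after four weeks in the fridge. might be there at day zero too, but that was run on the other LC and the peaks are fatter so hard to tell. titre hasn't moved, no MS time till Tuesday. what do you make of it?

My best guess is a modified form of VP3, quite possibly there from the start. Oxidised or phosphorylated forms can elute just behind the main peak, and the broader peaks on the other LC could easily hide 4%. I wouldn't call it degradation yet. Steady titre doesn't settle it, though, since a genome titre says little about protein modification or potency.

The next possibility is real change during storage, such as oxidation, deamidation or clipping. After that comes a method artefact, either distortion from too much aqueous sample or damage from time in hot acid.

The quickest test is to run a frozen day zero retain beside the four-week sample on today's LC, freshly prepared at the same load. The same bump in both means it was almost certainly there already, while a larger one at four weeks suggests real change. Without a retain, compare the combined VP3, bump and VP1 percentage and the apparent VP1 to VP2 ratio in both runs. An inflated VP1 at day zero would hint that the bump was hiding there, although different instruments make that weak evidence.

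Also inject half the volume. If the bump's share falls or it merges back into VP3, suspect injection solvent or overload and keep the smaller injection. If it stays, try halving the gradient slope to pull it clear of VP1. A run 10 to 15 °C cooler can point to damage on the column, though selectivity will shift too.

Freeze an aliquot at −80 °C now for Tuesday, and compare the bump's mass with that of the main VP3 peak. Look for +16 or +32 Da for oxidation, +80 Da for phosphorylation, or a substantial loss for clipping. Deamidation adds only 1 Da, so an apparently unchanged mass would need peptide mapping.

Meanwhile, report it separately as an unidentified peak using a consistent drop line. Letting 4% slip into VP1 would badly inflate that result.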